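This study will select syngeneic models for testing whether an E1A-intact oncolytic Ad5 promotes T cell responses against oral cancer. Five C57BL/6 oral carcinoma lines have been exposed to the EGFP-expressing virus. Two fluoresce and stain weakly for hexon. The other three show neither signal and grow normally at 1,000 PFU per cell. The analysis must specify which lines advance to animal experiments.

**Eligibility.** Newly expressed E1A will determine advancement for all five lines. Selecting on fluorescence, hexon or death would miss infections that stop after early gene expression, which can still accompany a treatment response.

**Primary assay.** We will immunoblot lysates collected 24 and 48 hours after exposure to 0, 10, 100 and 1,000 PFU per cell. Controls will be infected A549 cells and samples washed immediately after inoculation. Faint bands will be resolved by RT-qPCR, including reactions without reverse transcriptase. Exclusion requires undetectable E1A at the highest dose with a positive A549 result.

**Surface phenotype.** At 100 PFU per cell, we will measure MHC I and CD80 on live cells regardless of EGFP. We will report treated-to-mock ratios of background-subtracted median fluorescence from three independent experiments.

**Confirmation.** Because the precedent is a single line and backbone, E1A will establish entry only. Efficacy will be tested in immunocompetent mice given vehicle, live virus, UV-inactivated virus or unarmed vector, with CD8 depletion to assess immune dependence.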